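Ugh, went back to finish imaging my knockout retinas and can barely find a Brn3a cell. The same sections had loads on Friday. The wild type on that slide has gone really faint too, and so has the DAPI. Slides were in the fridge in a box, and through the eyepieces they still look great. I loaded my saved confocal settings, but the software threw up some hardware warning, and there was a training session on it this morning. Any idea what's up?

Your saved settings probably didn't load fully after the training session. If the slides look great by eye, the staining is fine, and losing DAPI too points to something shared in the confocal light path.

Note the warning, then compare the live settings with the metadata from one of Friday's images. Check these in order, using a spare wild type area to avoid bleaching your knockouts:

1. The pinhole or detection settings may have changed. Restore Friday's pinhole (usually about 1 Airy unit), laser powers, gain, detector mode and emission windows.
2. A component may have failed to initialize, leaving the wrong dichroic or filter in place. Restart the hardware and software in the facility's order, let the lasers warm up and reuse the settings from Friday's file.
3. Someone may have moved a manual part. Check that the port selector is fully over to the scanner and any DIC analyzer is out.

If it's still dim, image the facility's test slide and send the manager the result and warning text. A dim test slide suggests an alignment or laser fault for them to fix. Your slides should keep for a week or two, cold and dark.

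Don't compensate with extra gain and count today's images, since missed cells could mimic a phenotype. Resume once the wild type matches Friday's, or reimage both genotypes on another confocal.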